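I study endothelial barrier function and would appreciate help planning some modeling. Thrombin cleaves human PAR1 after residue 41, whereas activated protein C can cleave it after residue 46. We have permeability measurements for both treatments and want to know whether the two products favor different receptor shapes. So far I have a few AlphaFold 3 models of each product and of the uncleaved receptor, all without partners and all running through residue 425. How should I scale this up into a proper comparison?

The most important change is to remove the C-terminal tail from your inputs. AlphaFold 3 can lodge it where G protein or arrestin binds, which is expected to favor open helices. Low confidence does not prevent this, and editing finished models cannot undo it.

1. Expand your current runs as a baseline. With all residues visible, count models whose tails enter the cavity and compare their opening with the others. The frequency and size of this effect are not well established.

2. Choose a cut just after helix 8, guided by structures and the fall in pLDDT. Confirm that the helix still folds and that shifting the cut slightly changes little.

3. Prepare three inputs sharing that endpoint. Start one immediately after the signal peptide, one at residue 42, and one at residue 47.

4. Run 20 seeds with five models each for every form. Record whether the N-terminus enters the ligand pocket, since even the uncleaved one may partly dock.

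5. Measure the intracellular Cα distances 3.50 to 6.36 and 5.58 to 8.47, in generic numbering, plus two distances across the ligand pocket. Make a two-dimensional histogram for each pair, marking experimental active and inactive structures.

6. Compare each form with its baseline. Lost opening points to the tail. Truncation need not close the receptor, because N-terminal docking or training bias may keep it open.

7. Compare the three truncated forms to address your biological question. Model counts are not equilibrium populations, so test any difference with mutations, recruitment assays, or conformational sensors.

Cutting could also remove real regulation if PAR1 naturally binds its own tail. If you later model phosphorylation-dependent arrestin binding, restore the receptor's tail and remove arrestin's autoinhibitory C-terminus. Treat ipTM and interface PAE as suggestive, since the predictor can build false complexes and miss unusual binding modes.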